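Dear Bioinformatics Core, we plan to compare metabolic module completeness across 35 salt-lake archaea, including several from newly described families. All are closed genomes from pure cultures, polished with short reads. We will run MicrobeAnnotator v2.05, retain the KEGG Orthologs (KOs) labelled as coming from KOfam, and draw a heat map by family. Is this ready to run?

Dear colleague, missing sequence is the usual concern, but closed genomes dispose of that. I would look instead at applying one admission standard to familiar and unfamiliar material alike, since real cases that look unconventional get turned away. People who track beads on rotary motors meet this when they keep only neat circles: many true rotors trace blobs, and the retained set can be misleadingly slow.

Your blobs would be divergent proteins scoring below profile thresholds, leaving the new families looking metabolically poor. Separately, your annotator accepts every hit to profiles that have no threshold, which can falsely complete modules despite the KOfam label.

Please delete those KOs using your release's metadata, and mark dependent modules unassessed unless you rescore them. Then take the unfiltered hits for each unannotated protein, keep those with e-values at or below 1e-5 and at least half the threshold score, and assign a KO only if they are unanimous. This rule has only computational support in bacteria, so archaeal losses remain a suspicion. Compare completeness before and after, and check decisive rescues against reference alignments, conserved domains and neighbouring genes.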